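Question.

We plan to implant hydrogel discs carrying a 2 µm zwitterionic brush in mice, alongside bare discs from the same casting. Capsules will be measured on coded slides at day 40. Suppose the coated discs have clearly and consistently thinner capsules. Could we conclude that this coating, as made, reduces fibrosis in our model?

Best answer. Observer bias is the usual objection, and your coded slides deal with it.

I did pause at the thickness, since a process taken to an extreme can undo its own benefit. Micrometre zwitterionic brushes can wet perfectly and still provoke more fibrosis than bare gel, probably by roughening it, whereas smooth ones of about ten units can prevent encapsulation.

To mislead you, though, that effect would have to push towards your conclusion. It thickens capsules, and you are supposing thinner ones. Any roughness penalty is already included in your measurement, and you aren't claiming to have the best possible coating.

So yes. Run the two groups as planned, and report capsule frequency and thickness as evidence that this coating helps in this model.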